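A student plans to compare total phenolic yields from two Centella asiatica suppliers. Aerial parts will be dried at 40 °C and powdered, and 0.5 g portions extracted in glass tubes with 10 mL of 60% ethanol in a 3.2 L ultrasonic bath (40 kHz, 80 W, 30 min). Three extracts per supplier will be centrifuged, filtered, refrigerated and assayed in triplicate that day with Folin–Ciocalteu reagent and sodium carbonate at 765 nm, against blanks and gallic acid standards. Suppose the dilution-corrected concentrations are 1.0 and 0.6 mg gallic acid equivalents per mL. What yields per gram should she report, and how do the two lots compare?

If this comparison came out wrong despite good blanks and standards, I would look at extraction, which the standards never undergo. Could the bath heat enough to destroy phenolics? Eighty watts for 30 minutes supplies 144 kJ, enough to warm 3.2 L of water by roughly 11 °C with no losses. From room temperature, that reaches the low to middle thirties, below the drying temperature. To create this gap, one lot would have to lose 40% of its signal relative to the other under the same mild treatment, which I find implausible.

The controls also can't reveal other reducing substances, such as ascorbate, that react with Folin reagent. These would need to differ by 8 mg of gallic acid equivalents per gram, which is unlikely for the same herb dried in the same way.

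Multiplying each concentration by 10 mL and dividing by 0.5 g, I get 20 and 12 mg gallic acid equivalents per gram of dried powder, and she should report those. The first lot yields about 1.7 times as much as the second, or 67% more, under these extraction conditions.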